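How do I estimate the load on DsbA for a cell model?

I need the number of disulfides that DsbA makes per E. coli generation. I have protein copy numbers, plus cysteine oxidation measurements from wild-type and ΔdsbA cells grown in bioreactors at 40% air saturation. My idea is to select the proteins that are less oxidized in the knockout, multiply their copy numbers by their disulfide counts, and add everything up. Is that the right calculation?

Your sum will probably be too low, because the list will be incomplete. With oxygen available, some normal DsbA substrates still become oxidized in the knockout, and identical reactor settings cannot prevent that.

First grow both strains in sealed screw-cap tubes with no headspace, keeping an aerated pair for comparison. Calculate wild-type over knockout oxidation per unit protein within each condition, and include envelope proteins that reproducibly reach 1.5-fold in either. Then sum using your aerobic copy numbers. Treat the total as provisional, and use pulse-chase to check that DsbA speeds oxidation of the biggest contributors in air.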